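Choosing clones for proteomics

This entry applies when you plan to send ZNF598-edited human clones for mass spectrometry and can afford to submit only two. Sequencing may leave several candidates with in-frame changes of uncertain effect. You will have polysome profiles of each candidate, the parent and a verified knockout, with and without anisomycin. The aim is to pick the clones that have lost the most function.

1. Keep candidates that still show halfmers, because these can remain after anisomycin even when ZNF598 is absent.
2. Subtract untreated from treated values for polysomes, 60S and 80S. Lost function can show as reduced movement from polysomes into both smaller peaks.
3. Identify which changes clearly separate parent from knockout, since the 80S response may depend on the line.
4. Log halfmers in a separate column, so their presence does not veto a good clone.
5. Submit the two clones closest to the knockout on the changes chosen in step 3.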